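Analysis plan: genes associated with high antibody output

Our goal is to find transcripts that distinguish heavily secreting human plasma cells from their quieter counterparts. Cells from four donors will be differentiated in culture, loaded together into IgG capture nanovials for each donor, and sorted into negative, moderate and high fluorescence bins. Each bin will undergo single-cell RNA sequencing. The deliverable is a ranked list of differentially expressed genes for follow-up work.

The gene list depends on correct bin assignments, which are largely decided before sorting. IgG released during bulk loading, even on ice, can coat nanovials holding silent cells. Those cells then enter secreting bins and dilute expression differences, and sequencing more deeply will not repair their labels.

**Sample requirements.** Each chilled suspension will receive unconjugated anti-IgG at 25 µg/mL ahead of any contact with nanovials. After an hour of cold loading with this blocker present, we will strain and rinse twice in the cold so that it cannot compete for newly secreted IgG. Only then will samples go to 37 °C, for 30 minutes. Extended capture could merge the moderate and high bins through saturation.

**Release for sequencing.** Because support for this dose is limited, a split sample must first show that blocking lowers IgG staining on surface IgM and IgA cells while sparing bright events.

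**Comparison.** The negative bin will end at the 90th percentile of those IgM and IgA controls. We will then compare expression between bins within each donor, restricting the analysis to cells with IgG transcripts.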